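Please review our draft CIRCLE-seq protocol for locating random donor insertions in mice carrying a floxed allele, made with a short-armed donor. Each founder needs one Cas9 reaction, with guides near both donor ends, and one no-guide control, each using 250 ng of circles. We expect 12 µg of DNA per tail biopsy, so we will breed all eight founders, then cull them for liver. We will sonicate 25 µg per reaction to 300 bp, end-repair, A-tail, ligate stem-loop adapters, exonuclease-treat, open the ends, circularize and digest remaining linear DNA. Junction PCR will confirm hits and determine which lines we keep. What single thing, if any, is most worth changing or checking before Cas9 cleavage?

Your detection scheme should work for insertions that retain a guide site. Long homology arms could swallow a 300 bp fragment and make random and targeted insertions look alike, but short arms should let reads reach flanking DNA. Your guides will also cut the correct allele, whose reads you can recognise by position. Sonication and handling damage DNA and create background ends, which the exonuclease steps and no-guide control address.

The larger side effect of shearing, repair, tailing and ligation, with their cleanups, is loss of material. You are budgeting 25 µg to obtain 250 ng, a 1% yield, so each founder needs 50 µg against the 12 µg in a biopsy. Liver easily covers that, but it commits you to breeding all eight founders before knowing which are worth breeding, and then killing even the best ones. Those costs come from the library chemistry.

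To get both reactions from a tail, you need 500 ng from 12 µg, or just over 4%. Whole-genome amplification would supply more DNA, but it creates chimeras that resemble insertion junctions. Tn5 tagmentation with circularization adapters instead replaces shearing through adapter ligation with a much shorter workflow. It leaves gaps that need repair, and has some sequence bias, but should still sample each junction many times at microgram inputs. From memory, it needs roughly 5 µg per reaction, which would just fit your biopsy. The decision turns on that figure, so it needs testing.

Mosaicism remains with either tissue, since neither tail nor liver guarantees what is in the germline, and junction PCR only tests insertions you have already found. It gives you no reason to prefer liver.

The main avoidable risk is therefore breeding and culling founders unnecessarily, and I would switch to tagmentation so you can screen them alive first. Confirm beforehand that 12 µg of spare tail DNA yields 500 ng of exonuclease-resistant circles, keeping the liver route if it falls short, and check donor copy number in the offspring of the lines you retain.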